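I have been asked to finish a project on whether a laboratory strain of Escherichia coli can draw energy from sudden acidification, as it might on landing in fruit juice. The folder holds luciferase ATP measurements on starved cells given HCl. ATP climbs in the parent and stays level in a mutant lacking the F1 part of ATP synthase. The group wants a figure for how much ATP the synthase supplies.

My first instinct is to subtract the mutant, but could those starved cells have made ATP from anything? An F1 deletion can also lose substrate-level ATP production, and subtraction would then credit every route to the synthase. For now I can only write "consistent with synthase activity, general metabolic impairment not excluded."

I need an FO deletion too, since a metabolically competent one can still respond to acid without the proton channel. I will starve all three strains alike and divide each batch among acid, mock and 5 mM glucose. Each response will be the change in ATP per biomass from time zero, less the change in the mock.

Glucose gets read first, because it yields ATP without the synthase. Colony counts cannot tell me that. Any mutant falling well short of the parent is out as a blank. For one that keeps up, parent minus mutant after acid provisionally estimates the ATP requiring intact synthase, and its own rise remains unexplained. If both fail, I give no figure. I cannot predict which will pass in E. coli.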